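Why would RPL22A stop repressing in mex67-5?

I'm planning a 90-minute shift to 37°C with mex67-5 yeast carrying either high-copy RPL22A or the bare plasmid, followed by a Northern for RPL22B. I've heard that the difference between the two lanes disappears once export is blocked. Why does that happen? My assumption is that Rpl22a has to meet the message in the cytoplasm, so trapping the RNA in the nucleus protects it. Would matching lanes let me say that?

No. Trapping the RNA doesn't protect it. Spliced RPL22B falls during the block even with the bare plasmid, and the lanes match because there is hardly anything left to repress.

Part of the reason is known. The nuclear exosome nuclease Rrp6 contributes to the loss, and deleting RRP6 raises both spliced and unspliced RNA and lets you see repression again. It hasn't been shown to restore all of the transcript, so it may not be the whole explanation.

Reports from different labs don't all agree, so first blot your bare-plasmid cells at zero and 90 minutes. If you could still quantify a severalfold reduction, continue as planned.

If the band is barely there, run mex67-5 rrp6Δ next to each single mutant. Pick a harvest time with plenty of spliced control RNA, since three hours at 37°C depletes it even in rrp6Δ alone. You need the deletion to strengthen the control band and RPL22A to weaken it again. If both happen, do your experiment in the double mutant. Otherwise, try a shorter shift or a different assay.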